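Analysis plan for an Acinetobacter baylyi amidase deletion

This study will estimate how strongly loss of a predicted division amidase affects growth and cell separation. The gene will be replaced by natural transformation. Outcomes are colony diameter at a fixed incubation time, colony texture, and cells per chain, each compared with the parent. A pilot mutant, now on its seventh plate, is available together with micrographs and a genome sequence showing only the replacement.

An estimate taken from the pilot could make an important enzyme look dispensable. Much of an amidase defect can fade over some five passages without a detectable suppressor. Because support for this is qualitative and confined to one species, we will test for it directly and apply no correction factor.

The primary estimate will come from four independent new transformants, frozen and scored on plates at isolation. Minute or sticky colonies will be eligible, and construction platings will count as passages.

Each transformant and the parent will then undergo seven passages, with intermediates frozen. Earliest and final stocks will be assayed together after minimal regrowth. We will compare each outcome within each lineage, using gently prepared light micrographs to examine complete chain-length distributions, especially the upper tail and clumps.

Both stages will be sequenced to seek secondary mutations, and complementation will test attribution to the gene. Neither will substitute for the paired comparison.

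Outcomes that weaken will be reported at both passage numbers. Later cultures will be accepted only for outcomes that remain stable across lineages. Adaptation within the founding colony will remain a stated limitation, which inducible depletion could address.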